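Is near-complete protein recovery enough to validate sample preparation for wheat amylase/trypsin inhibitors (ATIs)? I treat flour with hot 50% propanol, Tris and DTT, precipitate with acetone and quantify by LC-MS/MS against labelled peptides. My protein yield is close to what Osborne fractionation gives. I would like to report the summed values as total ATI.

No, and your sum is probably low. Gluten dominates that yield, whereas the salt-soluble ATIs contribute only a few percent. Compared with mild ammonium bicarbonate, your approach tends to miss part of the 0.19, 0.53 and WASI, and it brings no real benefit for CM types. Peptide standards cannot correct preparation losses, and the shortfall varies with ATI composition, so there is no established multiplier.

Give 50 mg flour two 30-minute extractions at room temperature, each in 0.5 mL of 50 mM ammonium bicarbonate at pH 7.8. Dry the combined supernatants under vacuum and dissolve them in 1:1 Tris (pH 8.5) and 1-propanol. Add standards, reduce, alkylate, dry and digest overnight with trypsin.

The evidence is not consistent across labs, so validate by running replicates of typical flours both ways and comparing individual ATIs, particularly the dimers. Even the higher result may not represent complete recovery.

If you need gluten from the same extract, your present workflow is defensible. Apply it uniformly and state that it probably underestimates ATI.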